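Glance at a trained mouse's choices, and you might decide that it repeats its mistakes. Yet while engaged, it tends to switch after an error. Inattentive spells of choosing one side supply so many errors that they overturn the pooled result.

Now take the Canadian FRAX calculator, which records previous fractures as yes or no. People with several old fractures share a category with people who had one, so their extra risk is understated. Each summary blends unlike members and misdescribes the ones we care about.

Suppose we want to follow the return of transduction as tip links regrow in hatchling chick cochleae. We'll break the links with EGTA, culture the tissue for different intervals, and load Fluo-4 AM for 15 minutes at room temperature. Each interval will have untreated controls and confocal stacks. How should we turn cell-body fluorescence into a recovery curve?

A cell body is also a collection of parts, and those that never change will flatten any curve drawn from the total. Here the lower cytoplasm is our engaged mouse or our high-risk patient. Mixed in with it is a spotty apical zone that stays bright without tip links, probably because organelles hold dye. Include that, and freshly treated cells will already look partly recovered.

Unlike the inattentive spells, a constant glow won't reverse our result. And unlike the fracture clinic, we have no established multiplier to repair it. So we separate by position. Reslice each stack lengthwise, and box from halfway down to just inside the base, lowering the top edge throughout if spots intrude. Divide mean intensity by the matched control mean. Expect to start near one half, and recheck the bundle-to-base profiles as the cultures age.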